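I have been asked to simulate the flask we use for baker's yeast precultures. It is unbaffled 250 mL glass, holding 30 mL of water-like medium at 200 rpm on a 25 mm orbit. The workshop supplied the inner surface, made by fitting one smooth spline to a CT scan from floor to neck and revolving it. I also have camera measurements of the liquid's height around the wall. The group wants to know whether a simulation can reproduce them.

Do I need to redraw anything? I would if this wall had been assembled from a quarter torus and a cone. Those pieces meet at a kink, which can pull the simulated crest and tail down by a centimetre or more. A smooth spline through the scanned glass has no such corner, so I will mesh the surface as supplied and proceed normally.

I will use a volume-of-fluid solver with gravity and a rotating horizontal acceleration of (2πn)²d₀/2. With n = 3.33 revolutions per second and d₀ = 0.025 m, that is about 5.5 m/s². I will choose k-ω SST, since a laminar calculation can miss about half the power, and wall cells of about 140 µm. An ordinary contact angle for wetted glass will do, and the very thin water film need not be resolved.

Once the motion repeats, I will plot the height at which liquid fraction crosses 0.5 against angle from the centrifugal force. I will do this at several distances between 0.05 and 1 mm from the wall. An almost level trace means I am sampling film, so I will move inward until the outline stops changing.

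Next I will compare the leading edge, crest and tail with the camera data separately. The crest should match or sit up to about 3 mm low. I will give the tail least weight because it fades into the film.

Finally, I will integrate viscous plus turbulent dissipation over the liquid and compare it with P = ρn³d⁴V^(1/3)(70/Re + 25Re^−0.6 + 1.5Re^−0.2), where Re = ρnd²/η. In SI units, ρ is density, η is viscosity, d is the largest inner diameter and V is fill volume.

Our flask, orbit, fill and speed all lie within the validated range, so I can start meshing today.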